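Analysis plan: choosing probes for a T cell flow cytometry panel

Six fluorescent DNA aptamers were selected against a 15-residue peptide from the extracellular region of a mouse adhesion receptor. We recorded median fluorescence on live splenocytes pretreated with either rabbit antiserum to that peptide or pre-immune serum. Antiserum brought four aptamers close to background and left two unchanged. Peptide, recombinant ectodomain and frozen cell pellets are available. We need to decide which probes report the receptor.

Test the two unblocked aptamers for binding to antibody-captured peptide, and for competition by soluble receptor, before excluding either. Their status until then will be "specificity unresolved".

Ranking probes by percentage blocking would assume that the antiserum masks all 15 residues. A linear epitope can be just seven or eight residues long, and the antibodies may cluster on the most immunogenic stretch. An aptamer can settle elsewhere and give undiminished fluorescence on the correct receptor. A higher serum dose would leave that site open too.

1. We will coat protein A beads with antibodies from the serum lot used for cytometry, wash them and divide them equally.
2. One portion will receive 3 µM peptide for an hour, and the other will receive buffer. Three washes will remove free peptide, which could otherwise hold aptamer in solution.
3. Each aptamer will be incubated separately with both portions at 1 µM for an hour. One of the four blocked probes will be the negative control, and pre-immune beads will reveal nonspecific peptide sticking.
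4. After three further washes, we will elute with 0.15 M NaOH, neutralise with equimolar HCl and measure replicates by real-time PCR against a standard curve.
5. We will calculate enrichment as copies with peptide divided by copies without. There is no established cutoff. The informative result is reproducible enrichment while the blocked probe remains near background.
6. We will pre-incubate 250 nM aptamer with 12.5 µM ectodomain and stain cells in that mixture. Median fluorescence should drop, whereas that of an aptamer to an unrelated surface protein should not.
7. Aptamer pull-downs from the cell pellets will be immunoblotted for endogenous receptor.

Probes passing all three tests will enter the panel, with binding described as consistent with a site the antiserum misses. Failure despite sound controls will favour off-target binding. Additional ligands remain possible even after a pass, so we will stain knockout splenocytes if we can obtain them.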